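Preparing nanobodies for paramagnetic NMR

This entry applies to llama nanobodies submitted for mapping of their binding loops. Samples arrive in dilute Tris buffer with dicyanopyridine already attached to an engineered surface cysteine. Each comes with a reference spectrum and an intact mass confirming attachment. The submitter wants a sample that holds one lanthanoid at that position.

1. Add NaCl to 300 mM, because cysteine condenses poorly onto these nitriles without salt.
2. Maintaining that salt, incubate 50 µM conjugate with **0.5 M cysteine**, 50 mM Tris-HCl and 10 mM TCEP (pH 7.5, 25 °C, 30 minutes). Below 100 mM cysteine, the reaction usually stops halfway.
3. Confirm a further 208 Da before desalting, since 104 Da means one nitrile remains.
4. Check the fold, as these conditions can reduce disulfides. Milder recipes are poorly established, so test them with time courses varying both salt and cysteine.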